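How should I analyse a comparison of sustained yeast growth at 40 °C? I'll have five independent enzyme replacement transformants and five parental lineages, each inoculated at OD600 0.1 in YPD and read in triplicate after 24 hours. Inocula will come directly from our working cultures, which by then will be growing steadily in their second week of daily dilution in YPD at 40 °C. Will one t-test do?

A chance mutation in one clone is the obvious concern, but your independent transformants let you spot an odd lineage. What makes me pause is using a single day to represent lasting performance, since a short test can echo whatever preceded it. Melanoma cells that have been overcrowded, for example, later form tumours poorly, probably because they remain in a slower-growing state.

In yeast newly moved from 30 °C, such an echo can hide a heat advantage for a day or two. That requires a recent change of temperature, however, and your inocula will already be growing steadily in the test medium at the test temperature.

Go ahead with the one-day comparison. Average the three readings from each flask, giving five independent values per strain, and apply a two-sided Welch's t-test. Plot all ten values and give the mean difference with its confidence interval.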